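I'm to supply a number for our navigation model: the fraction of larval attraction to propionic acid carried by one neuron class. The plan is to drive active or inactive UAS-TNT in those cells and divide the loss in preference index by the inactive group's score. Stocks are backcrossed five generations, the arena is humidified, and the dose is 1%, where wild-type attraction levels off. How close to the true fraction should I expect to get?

This calculation assigns a whole difference to one cause, although the groups also differ in which effector line they inherit. Subtraction removes only what is present on both sides. Any cost of merely carrying the working tool stays in the answer, however many replicates I average.

My numerator is thus the loss from silencing plus any loss from the active stock itself. Any such loss from the stock would push the fraction upward, and the model could give weight to cells that deserve none.

The extra term is more than hypothetical. Active UAS-TNT larvae can apparently be less attracted to 1% propionic acid with no driver at all, even though they are backcrossed and wild type is at its ceiling. Perhaps a little active protein leaks, or perhaps the insertion matters. Inactive TNT won't stand in for that, and there's no established correction that I could borrow.

I'll cross both TNT lines to background and pilot them beside the driver with inactive TNT, at doses including 5%. At the lowest dose where all three are robustly and similarly attracted, I'll run the four genotypes, about 20 plates each. Silenced larvae must differ from both driver with inactive and active alone. The loss that I hand over will be (driver with active − driver with inactive) − (active alone − inactive alone), with its confidence interval, labelled as valid for that concentration only.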